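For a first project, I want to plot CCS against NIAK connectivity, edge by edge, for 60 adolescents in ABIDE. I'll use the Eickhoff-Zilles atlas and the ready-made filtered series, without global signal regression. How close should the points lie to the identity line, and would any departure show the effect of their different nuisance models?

You are assuming that two suppliers did the same thing because they used the same word. Where that word is wrong for one of them, its effect becomes mixed into whatever you meant to compare.

Here, ABIDE's "filtered" NIAK files equal the unfiltered ones, for reasons nobody has pinned down. CCS, like the other two pipelines, really is band-passed. Expect NIAK's within-network edges to run lower, with the missing filter contributing modestly. Calling the entire departure a nuisance-model effect would be wrong.

Download both variants of each pipeline and take each subject's maximum absolute difference, which should be zero for NIAK. Check the spectra, using the site's repetition time, to confirm that only filtered CCS drops sharply above 0.1 Hz. Now make a second plot in Fisher z, with both pipelines unfiltered. The change between plots estimates filtering's share, and only the surviving gap needs another explanation.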